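Whatever draws on a limited supply leaves less for its other users. In developing fly wings, overexpressing a permanently active receptor lowers a signal that it raises in cultured cells. It probably takes a shared partner away from the native receptor that normally generates the signal.

Likewise, an electrode can set a polymer gel around bacteria by oxidizing a dissolved mediator. When mediator is scarce, longer runs make almost no gel, probably because the cells consume the oxidized form first. In both cases, output seems to depend on a contested ingredient.

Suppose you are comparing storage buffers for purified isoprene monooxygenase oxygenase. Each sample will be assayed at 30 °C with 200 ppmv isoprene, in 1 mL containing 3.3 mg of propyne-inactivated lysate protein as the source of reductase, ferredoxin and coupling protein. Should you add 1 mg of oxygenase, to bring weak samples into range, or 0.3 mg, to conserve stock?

The larger dose multiplies one component while its partners stay fixed. Surplus oxygenase, like the extra receptor, probably ties up those partners, especially coupling protein, leaving fewer complete complexes. Unlike the bacteria in the gel, this competitor is also the catalyst, so it has an optimum dose. At 1 mg, even a buffer that preserves the enzyme could appear to ruin it.

Choose the smaller dose. About 0.1 mg per mg of lysate protein restores activity, whereas 0.25 can fail. The evidence for these ratios is thin, so calibrate first.

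1. Hold lysate protein at 3.3 mg per assay.
2. Test fresh oxygenase at 0.08, 0.17, 0.33 and 0.66 mg.
3. Subtract the rate of inactivated lysate alone.
4. Compare all buffers at one dose where the rate still rises proportionally.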